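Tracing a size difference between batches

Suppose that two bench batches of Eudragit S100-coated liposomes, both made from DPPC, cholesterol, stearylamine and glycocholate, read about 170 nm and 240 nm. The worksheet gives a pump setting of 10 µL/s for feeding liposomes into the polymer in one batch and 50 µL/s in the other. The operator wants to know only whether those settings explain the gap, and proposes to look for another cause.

Blaming the pump would leave the real cause undiscovered. Rate matters when addition becomes rapid, around 250 µL/s, which lowers size and polydispersity.

1. Set these two settings aside, because rates from 5 to 50 µL/s give similar particles.
2. Compare the uncoated sizes, because the gap may predate coating.
3. Check stirring and lipid concentration, because concentrated liposomes clump during coating.
4. Verify the S100 concentration, because too little causes aggregation.

The operator is right, and should continue searching elsewhere without running a rate comparison.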